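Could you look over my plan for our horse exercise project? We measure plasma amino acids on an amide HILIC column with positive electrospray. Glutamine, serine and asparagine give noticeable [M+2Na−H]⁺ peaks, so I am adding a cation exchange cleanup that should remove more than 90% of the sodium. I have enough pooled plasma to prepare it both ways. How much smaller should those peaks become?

They may well grow. Adduct area scales roughly with recovery × ionization efficiency × adduct fraction. Sodium probably limits these signals mainly by suppressing ionization, so cleanup can restore efficiency while leaving enough sodium to form adducts.

Locate the sodium band at m/z 226.95. Expect larger [M+2Na−H]⁺ areas for polar amino acids eluting after it, and smaller ones only for the earliest, least polar ones, such as phenylalanine. Evidence is limited and may not carry over to horses, so compare absolute areas in your two preparations, treating adducts and protonated ions separately.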